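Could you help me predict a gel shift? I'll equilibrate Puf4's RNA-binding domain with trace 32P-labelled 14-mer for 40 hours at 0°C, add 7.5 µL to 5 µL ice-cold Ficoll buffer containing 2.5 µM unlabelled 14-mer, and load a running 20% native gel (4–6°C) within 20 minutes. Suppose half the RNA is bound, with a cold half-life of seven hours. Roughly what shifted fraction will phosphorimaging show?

Let's start with the tube. Forty hours is nearly six dissociation half-lives, and equilibration is at least as fast as dissociation, so we can take half bound as our starting point. Adding loading buffer gives us 1 µM unlabelled RNA, which means any labelled RNA that lets go is effectively lost from the complex. The same chase prevents new labelled complexes from forming.

Could that exchange matter? We wait at most 20 minutes against a 420-minute half-life, so about 97% of complexes survive and 50% becomes roughly 48%. To lose even a fifth, we would need a half-life near one hour, and ice-cold Ficoll gives us no reason to expect such an acceleration.

Then we have the gel, which is slightly warmer. Free and bound RNA separate within minutes of entry, so later dissociation mostly produces a smear above the free band. A run of an hour or two could move a modest share of the signal there, although confinement in the gel tends to preserve complexes.

We should therefore see roughly half the RNA shifted, about 45–50%, counting any smear between the bands as initially bound. The wait in loading buffer costs us at most about two percentage points.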